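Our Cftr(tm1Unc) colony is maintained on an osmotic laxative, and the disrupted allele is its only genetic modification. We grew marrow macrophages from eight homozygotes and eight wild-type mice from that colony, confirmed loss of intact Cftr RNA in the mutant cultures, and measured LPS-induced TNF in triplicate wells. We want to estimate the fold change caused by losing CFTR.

Each reading reflects a baseline multiplied by genotype, donor and well effects. Genotype would misrepresent CFTR status if a gut-rescue transgene supplied human CFTR to the macrophages. These mice carry only the disrupted allele, so the ordinary comparison holds.

Taking logarithms makes the effects additive. Wells share a donor, so average the natural-log readings within each mouse. The mutant mean minus the wild-type mean, d, then estimates the log genotype effect. Report exp(d) as the fold change, and exponentiate the limits of a Welch confidence interval calculated across mice.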